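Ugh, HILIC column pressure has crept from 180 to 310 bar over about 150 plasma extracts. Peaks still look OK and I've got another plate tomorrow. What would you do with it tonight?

I'd change the guard or inline filter and give the column a long, water-rich wash. A gradual rise with good peaks usually means protein or fine particles on the inlet frit, with retained salts and lipids the next suspects.

First, spend five minutes checking pressure without the guard, then without the column. If the guard accounts for the rise, replace it and you're done. If pressure stays high without the column, look at the needle seat and tubing.

Otherwise, disconnect the detector and wash to waste at half your normal flow, since water raises the pressure. Use about 20 column volumes of 50:50 acetonitrile and water without buffer, 30 of 90% water if the care sheet allows, then 20 of 50:50 again. Backflush only if the manufacturer permits it. Finish with at least 50 volumes of starting mobile phase, which can run slowly overnight.

Tomorrow, use fresh buffer and check retention with a few conditioning injections and a QC. If it's still 310 bar, run the plate provided the aqueous end of the gradient stays comfortably below your pressure limit. The same creep would add about 85 bar over 96 injections, so have a spare column handy.

To slow the buildup, precipitate with at least three volumes of acetonitrile, chill, spin hard and leave the bottom of the supernatant behind.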